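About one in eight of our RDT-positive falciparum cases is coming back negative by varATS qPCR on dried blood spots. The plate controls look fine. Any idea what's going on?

Most likely you're seeing HRP2 left over from recently cleared infections. It can persist for several weeks after treatment, usually well beyond parasite DNA, and one in eight is plausible where transmission is high. Check for antimalarial use in the previous six weeks. If the negatives cluster among treated patients, your assay is probably fine.

Next is too little DNA reaching the reaction, which plate controls won't reveal unless they were extracted from spots too. A 3 mm punch holds only about 3 µL of blood, damp storage degrades DNA, and haem carryover inhibits PCR. Run a human target on the negatives, neat and diluted fivefold, alongside some successful samples. Improvement on dilution means inhibition, so dilute or clean up the extract. A persistently late signal suggests poor recovery, so re-extract two or three punches and check drying and desiccant.

Third is another species, since varATS detects only falciparum. If you use the Bioline P.f/P.f/P.v, malariae and ovale can trigger its Pf-pLDH line alone, so record that pattern as "malaria positive, species unresolved". This may not hold everywhere, so check which lines your discordant cases showed, run a Plasmodium 18S assay and type any positives. A strong 18S signal with negative varATS points to ovale, malariae or vivax.

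Finally, some RDTs are falsely positive through late reading or rheumatoid factor. Clustering by reader, clinic or lot suggests a testing problem, so check reading times and try another brand.

I'd start with the records, then take about 20 discordant and five concordant samples through fresh extraction, with a blank and a low-density control spot. Run varATS in triplicate, plus 18S and the human target. Patchy, late varATS replicates with clean blanks indicate infections near the detection limit, while a strong positive suggests an earlier extraction failure or sample swap.

If human DNA amplifies well and both parasite assays stay negative, report them as RDT-positive, PCR-negative. Should you need a firmer answer, extract 200 µL of whole blood from the next few cases, collected before treatment.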